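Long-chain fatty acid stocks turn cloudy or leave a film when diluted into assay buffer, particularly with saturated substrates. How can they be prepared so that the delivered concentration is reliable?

Complex them with fatty acid-free BSA. Dissolve the sodium salt at 10 to 20 mM in water at about 70 °C, then stir it, still hot, into BSA at 37 °C, using three to five fatty acids per albumin. Mix for an hour until clear, and freeze aliquots in glass. Keep BSA below 50 °C, and handle unsaturated acids with minimal heat under nitrogen.

Albumin lowers the free concentration, so for enzyme kinetics, consider drying an ethanol stock and redissolving it in warm buffer with Triton X-100 or methyl-β-cyclodextrin. Keep the final carrier concentration constant, and add the substrate last to warm buffer, since magnesium and calcium precipitate fatty acids.

Check delivery by measuring the final dilution with a radiotracer or an enzymatic free fatty acid kit.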